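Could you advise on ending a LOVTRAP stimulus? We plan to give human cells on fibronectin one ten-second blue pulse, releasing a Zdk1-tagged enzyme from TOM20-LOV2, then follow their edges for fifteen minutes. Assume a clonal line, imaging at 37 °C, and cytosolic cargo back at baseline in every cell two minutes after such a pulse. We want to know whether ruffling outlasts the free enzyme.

Your question depends on the cargo being put away again, and a switch can reset without the steps after it succeeding. Zdk1-GEF-H1, for instance, leaves this anchor normally yet is recaptured poorly, probably because the anchor aggregates. After long illumination, even an improved anchor restores only about half of cells.

To mislead you, however, that failure would have to leave extra enzyme in the cytosol. Yours returns to baseline with the very line and pulse you will use, as can happen with brief exposures. Keep your anchor, simply turn off the blue light, and count ruffling beyond two minutes as outlasting the released enzyme.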